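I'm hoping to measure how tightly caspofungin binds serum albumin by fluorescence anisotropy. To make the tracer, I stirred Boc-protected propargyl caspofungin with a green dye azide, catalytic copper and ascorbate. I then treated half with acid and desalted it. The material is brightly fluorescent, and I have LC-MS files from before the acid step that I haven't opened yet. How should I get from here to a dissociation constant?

A constant fitted now could describe albumin binding to free dye. Unreacted azide can fluoresce too, and your conditions may have produced no tracer. Caspofungin can fail to couple even with Boc on its amines, most likely because its other polar groups withhold copper from the reaction.

Open those files first. Add the alkyne and azide masses to get M, and search near M + 1 and (M + 2)/2 for a peptide peak with dye absorbance.

If it is missing, repeat the coupling with a copper ligand, and make that your default for metal-binding peptides. Use roughly 8 mM alkyne and a twofold amount of azide in DMF under argon. I would begin with 20 mol% of premixed copper(I) iodide and 2,2′-bipyridine (1:1) and 40 mol% ascorbate, although those amounts are guesses. This fix is not well established and others' outcomes vary, so compare a two-hour sample with your original trace.

Once the conjugate is confirmed, isolate it on C18, deprotect and repurify. Titrate albumin only against tracer that contains no free dye.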